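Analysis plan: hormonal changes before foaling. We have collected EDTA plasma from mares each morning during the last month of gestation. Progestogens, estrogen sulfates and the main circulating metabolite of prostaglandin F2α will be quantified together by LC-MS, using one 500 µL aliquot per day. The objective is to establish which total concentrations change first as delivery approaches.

Each aliquot, containing internal standards, will be digested with proteinase K (0.4 mg/mL, 5 mM CaCl2) for 15 minutes at 37 °C before ZnSO4/methanol precipitation. Precipitating intact proteins can drag bound hormones into the pellet. Phosphoric acid will be omitted because it can reduce recovery further. The supernatant will be diluted to about 25% methanol and extracted on HLB. Because evidence for this approach is limited and may not transfer to horses, we will first compare raw endogenous peak areas in digested and undigested portions of pooled mare plasma.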